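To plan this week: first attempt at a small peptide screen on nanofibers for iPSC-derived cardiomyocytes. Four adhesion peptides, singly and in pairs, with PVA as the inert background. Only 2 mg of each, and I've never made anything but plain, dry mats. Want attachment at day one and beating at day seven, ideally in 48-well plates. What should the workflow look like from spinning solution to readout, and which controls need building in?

I'd spin one peptide-free batch, stabilize it, and couple the peptides afterward, which uses far less than blending. Spend this week proving that the mats survive in medium before committing cardiomyocytes.

- Dissolve highly hydrolyzed PVA at 90 °C and add poly(acrylic acid) for coupling sites, about 85:15 by weight and 10% total solids. Start at 15 to 20 kV, 15 cm and 0.3 to 0.5 mL/h, collecting thin mats on 8 mm coverslips.
- Heat at 140 °C for an hour to crosslink. Soak overnight at 37 °C, curing longer if fibers disappear and securing edges with medical silicone if they lift.
- UV treat, then work with sterile solutions. Activate for 20 minutes with fresh 50 mM EDC and 25 mM NHS in MES, pH 5.5.
- Rinse quickly and invert each disc for two hours on 50 µL of 200 µM total peptide in PBS on Parafilm, splitting pairs equally. Quench with 0.1 M ethanolamine, pH 8, and wash overnight.
- Seed about 100,000 cells per well with your usual plating medium and ROCK inhibitor. Change to RPMI/B27 at 24 hours, then feed gently every two days.

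Check first that each peptide has a free amine outside its binding motif. If an essential lysine would react, a terminal cysteine with maleimide coupling is better.

Four singles and six pairs, in triplicate at two time points, need 60 discs and only about 0.15 mg of each 1 kDa peptide. Add activated and quenched blanks, a scrambled peptide, fibronectin-coupled mats and Matrigel-coated wells. Half-dose singles show whether the second peptide contributes anything.

On day one, move one set to fresh wells to exclude cells on plastic, then fix and count troponin T positive cells. On day seven, film the rest at 37 °C for beating area and rate, then stain for alpha-actinin. If only Matrigel works, troubleshoot the coupling before rejecting any peptides. Confirm the winners with two more differentiations.

If coupling keeps failing, base-tolerant peptides can be blended at 100 µg/mL into 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde. Cure those mats for two minutes in HCl vapor in a fume hood, then soak for 12 hours in 1 M NaOH (corrosive) before any washing, or the peptide leaches out. Wash with medium until its pH holds, treat blanks identically, and check seven-day retention with labeled peptide. Keep NaOH off the heat-cured mats, whose ester crosslinks would hydrolyze.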